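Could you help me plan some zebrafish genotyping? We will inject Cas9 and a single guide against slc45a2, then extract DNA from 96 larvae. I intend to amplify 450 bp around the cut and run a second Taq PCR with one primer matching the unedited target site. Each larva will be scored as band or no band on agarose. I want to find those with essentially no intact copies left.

Tune the second PCR before you score any larvae. At the usual 1.5 mM MgCl₂, a wild-type primer can still amplify small indels, so fully edited fish could look partly unedited.

Make first-round products from an uninjected fish, a sequenced mutant with a one-base indel near the cut, and that mutant mixed with 1% wild type.

Starting from magnesium-free buffer, run all three at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Hold dNTPs at 200 µM and use 40–45 cycles, annealing near or above the primer's Tm. In mice, 0.8–1.0 mM suppresses most indels near the cut, but slightly less can erase the wild-type signal too.

Alongside, put the controls through an annealing gradient in ordinary master mix, including Tm +4 °C. Heat alone can be enough, and because results vary between labs, you should try both.

Screen under whichever condition repeatedly leaves the mutant blank and shows the 1% mixture. Carry the controls on every plate, and sequence the larvae that give a first-round product but no second band.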